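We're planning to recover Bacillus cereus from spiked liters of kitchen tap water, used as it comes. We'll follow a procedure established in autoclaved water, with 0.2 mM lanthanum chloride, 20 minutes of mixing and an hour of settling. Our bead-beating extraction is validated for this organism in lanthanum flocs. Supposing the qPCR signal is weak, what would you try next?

Incomplete lysis is the natural suspect with Bacillus, but your extraction validation sets that aside.

Look instead at the pretreatment that was present when the procedure was established and is missing now. An apparently incidental step can supply conditions that a method needs, so copying everything else exactly may still fail.

For you, that step is autoclaving. Without it, the cells may remain in the supernatant, and a weak signal would understate what the water contained.

Lanthanum alone can lose its whole concentrating effect between autoclaved and fresh tap water, most likely because alkalinity is too low. Skip pH trials between 7 and 9, which don't help. Dissolve sodium bicarbonate to 20 mM, or 1.68 g per liter, before your usual lanthanum dose. The response varies by species, but with heavy B. cereus spikes expect most cells in the floc. Confirm that in your kitchen water by assaying both phases.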